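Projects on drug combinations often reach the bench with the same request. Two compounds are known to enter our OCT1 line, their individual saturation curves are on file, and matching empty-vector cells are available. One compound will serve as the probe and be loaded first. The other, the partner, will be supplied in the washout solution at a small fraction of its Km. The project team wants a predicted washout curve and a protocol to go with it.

Plan for the possibility that the partner holds the probe in, roughly doubling retention within two minutes. The customary prediction of slightly faster exchange relies on occupancy outside the cell and overlooks what happens inside.

1. Calculate partner influx at bath concentration S as Vmax × S/(Km + S), then multiply by time and divide by cell water. At 300 pmol/min/mg and an assumed 6 µL/mg, the interior could reach 50 µM in a minute. A dilute partner might therefore block export from within, although that mechanism is unproven.

2. Run uptake with 2 µM probe and 20 µM partner, then exchange their roles, because interactions can be asymmetric. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)].

3. Leave the results unclipped. Reproducibly negative values mean extra accumulation, so provisionally place the treated retention curve above the control. Values over 100% may reflect stimulated efflux. Confirm any enhancement by varying both compounds from about 0.3 to 50 µM.

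4. Measure efflux whatever the uptake result, because a partner that does not inhibit entry can still strongly impede exit. Preload for 60 minutes, wash twice, and apply buffer with or without partner. Divide treated by control probe content at 2, 5 and 10 minutes.

5. Collect time-zero and sub-minute wells too. With equal loading, a twofold gap at two minutes means controls have already lost at least half their probe. Single-exponential loss gives ln(ratio) = (k_buffer − k_treated) × t, so a jump followed by a plateau requires another model.

6. Repeat the washout in empty-vector cells to test OCT1 dependence, and assay cellular partner to check your exposure estimate. Verify counterflow negatives by direct uptake, since substrates that slow efflux can be missed.

The twofold figure has limited support and applies only to similar conditions. Other pairs may accelerate release or do nothing, and low expression or dominant passive diffusion should reduce any effect.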